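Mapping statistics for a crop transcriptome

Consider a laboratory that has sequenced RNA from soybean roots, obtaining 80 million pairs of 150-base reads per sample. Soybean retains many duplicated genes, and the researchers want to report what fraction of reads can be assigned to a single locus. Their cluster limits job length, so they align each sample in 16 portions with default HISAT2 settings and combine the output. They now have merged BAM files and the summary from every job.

The unique fraction depends partly on how the work was divided. HISAT2 remembers splice sites from reads it has already aligned. One might suppose that a portion with less junction evidence would leave more reads ambiguous. However, remembered junctions appear chiefly to offer further places where a read fits. A process that lacks them can find one placement where a full run finds several, which inflates the unique fraction.

To measure this, align a representative sample in one process and compute 100 × (merged − unsplit) / unsplit for unique reads and for secondary alignments. Pair the unique reads across runs by name and mate, count those at different coordinates, and compare mismatch rates. Overall alignment rate will reveal almost nothing.

For human paired-end reads, a rough guide is 1–2% more unique reads and a tenth fewer secondary alignments. That guide has a narrow basis, and soybean may differ, so the laboratory should report its own measured shift. It should also use a few multithreaded processes where possible and divide every sample alike.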